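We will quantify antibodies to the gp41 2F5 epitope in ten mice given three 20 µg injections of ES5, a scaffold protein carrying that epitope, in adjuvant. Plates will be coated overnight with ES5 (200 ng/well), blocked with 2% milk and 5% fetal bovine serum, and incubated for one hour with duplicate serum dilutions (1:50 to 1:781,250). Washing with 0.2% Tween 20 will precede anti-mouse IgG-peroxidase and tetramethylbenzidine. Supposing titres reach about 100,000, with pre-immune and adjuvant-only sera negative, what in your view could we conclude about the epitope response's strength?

The main question is what the bound IgG is recognising. General stickiness to the plate is an unlikely explanation, since the blocking and detergent washes are adequate and both pre-immune and adjuvant-only sera are negative.

Binding to the rest of the coated protein is a much larger problem. ES5 is both the immunogen and the capture antigen, and the 2F5 epitope occupies only a small part of its surface. Three adjuvanted injections of a foreign scaffold will very probably raise antibodies to the scaffold itself, and to any tags. These could produce a titre of 100,000 on their own. The negative controls cannot reveal this, because those sera come from mice that had not encountered ES5. The same reading could therefore arise from a dominant epitope response or from almost none.

The sera should be titrated again on the 2F5 epitope peptide and, ideally, on an unrelated scaffold carrying the same graft with no shared tags. That scaffold's ungrafted version would serve as the negative control, and monoclonal 2F5, with an anti-human secondary antibody, would confirm that the epitope is accessible. Competition with free peptide would provide further support.

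As designed, the assay would show that ES5 is strongly immunogenic, with an anti-ES5 IgG titre of about 100,000. It would not establish the strength, or even the presence, of a response to the 2F5 epitope.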